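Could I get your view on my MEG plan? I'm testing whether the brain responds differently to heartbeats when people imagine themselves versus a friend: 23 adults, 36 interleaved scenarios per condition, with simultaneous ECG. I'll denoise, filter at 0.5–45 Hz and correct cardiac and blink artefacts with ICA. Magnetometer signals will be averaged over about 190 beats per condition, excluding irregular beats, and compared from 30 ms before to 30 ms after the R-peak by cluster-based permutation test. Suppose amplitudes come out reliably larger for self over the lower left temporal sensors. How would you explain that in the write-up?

The first thing I'd consider is what can generate a signal in that window. From 30 ms before to 30 ms after the R-peak, you are sampling the QRS complex, when the heart's own magnetic field is strongest. Ejection has barely begun, if at all, so baroreceptor signals from that beat cannot yet have reached cortex. Heartbeat-evoked responses are usually sought roughly 200 ms or more after the R-peak.

ICA reduces the cardiac field but rarely removes it completely, and averaging on the R-peak preserves whatever remains. Magnetometers are sensitive to distant sources, and the lower left sensors are particularly exposed to the heart. The raw artefact is much larger than a cortical heartbeat response, so a small change in its residue would be enough. Imagining yourself could alter breathing, posture or autonomic state, and with them the heart's position or electrical pattern. Interleaving cannot remove a change caused by the task, and the permutation test says nothing about its source. Anticipatory brain activity or a late response to the previous beat is conceivable, but fits this timing and location much less well.

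I would write it up as a condition difference most likely reflecting residual cardiac field, and would not claim a differential brain response to heartbeats. Compare QRS amplitude and shape, heart rate and any respiration data between conditions, and check whether the difference map resembles the cardiac components you removed. An unchanged ECG would not fully clear it, because a few leads miss some changes in cardiac orientation. To test your hypothesis, use a prespecified later window, such as 80–350 ms after the T-peak, ending before the next beat, and check that any effect has a plausible cortical source, appears in gradiometers if available, and exceeds that obtained with surrogate heartbeat timings.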